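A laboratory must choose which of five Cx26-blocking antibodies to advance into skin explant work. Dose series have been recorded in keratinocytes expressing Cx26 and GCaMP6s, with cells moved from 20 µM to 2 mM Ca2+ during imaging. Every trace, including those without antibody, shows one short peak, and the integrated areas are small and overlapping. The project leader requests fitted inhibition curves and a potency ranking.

Restore the assay's sensitivity before ranking anything. Most of the area normally comes from a slow wave following the initial peak, possibly through intracellular amplification. Preincubation at 20 µM can erase that wave, making different antibodies look alike. Equilibrate fresh cultures at 60 µM for 15 minutes, add Ca2+ to 2 mM, and look for a second peak after two to three minutes in untreated controls. Because the cutoff is uncertain, try nearby starting levels too. Repeat the dose series wherever blocked and unblocked responses separate best, then rank apparent potencies, remembering that area may track activity nonlinearly.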